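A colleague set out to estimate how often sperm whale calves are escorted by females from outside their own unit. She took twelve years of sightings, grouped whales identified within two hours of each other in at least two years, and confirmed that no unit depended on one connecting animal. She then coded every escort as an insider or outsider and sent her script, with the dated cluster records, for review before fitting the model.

The coding is only as reliable as the membership list, which needs another check. Her rule adds links and never removes them. If two units gradually joined, their members are coded as insiders even for the years when they lived apart, erasing the very outside care she wants to count. Her connecting-animal check would pass, because many pairs eventually qualify.

She should rebuild each unit's network for every adequately observed year, using daily half-weight indices: double a pair's days in a shared cluster, then divide by their summed identification days. Eigenvector-based modularity above around 0.3 flags possible subsets. The decisive step is a yearly table of days those subsets were together and apart.

Where separation gives way to sustained, almost continuous company, she should preserve both original units and mark escorts as occurring before, during or after the merger. Where company simply varies, one unit with named modules is appropriate. The boundary has not been validated, so she should report the escort rate under both codings and identify years too sparse to judge.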